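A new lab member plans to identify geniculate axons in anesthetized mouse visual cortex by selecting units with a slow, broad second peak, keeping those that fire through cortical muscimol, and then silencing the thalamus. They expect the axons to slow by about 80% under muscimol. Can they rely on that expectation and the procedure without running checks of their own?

1. Measure the drop yourself against baseline, ideally with vehicle. About 80% is an average for large doses, and results differ between labs.
2. Verify that neighboring neurons are nearly silent, because residual firing is informative only against that background.
3. Keep waveform candidates that still fire, whether slowed or unchanged. Requiring a steady rate would discard real axons.
4. Inject geniculate tetrodotoxin during cortical suppression, since muscimol alone cannot establish identity. Accept candidates that then lose almost all their remaining spikes.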